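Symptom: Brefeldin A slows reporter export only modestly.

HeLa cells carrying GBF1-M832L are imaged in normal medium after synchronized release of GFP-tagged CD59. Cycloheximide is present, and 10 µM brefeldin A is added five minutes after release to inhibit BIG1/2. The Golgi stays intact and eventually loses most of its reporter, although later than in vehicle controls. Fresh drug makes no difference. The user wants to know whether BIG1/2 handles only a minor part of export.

Likely cause: Inhibited cells can shed cargo through microtubule-dependent tubules that appear to skip sorting. Fluorescence loss counts this as successful export, so a twofold slowdown can conceal a near-complete block of microtubule-independent exit.

Remedy: Repeat the vehicle and brefeldin A treatments with and without 10 µM nocodazole, present from four hours before release onward. Make sure that vehicle-treated cells form scattered stacks and still export. Follow all marker-labeled stacks for two hours, assessing arrival separately. Fit the post-peak signal to F(t) = A·exp(−t/τ) + C and compare the inhibited-to-vehicle τ ratios. Report flat traces as the fraction retained. A much stronger effect in nocodazole indicates a bypass.

Confirmation: Remove brefeldin A from one dish at 60 minutes while keeping nocodazole. Export should resume at roughly the control pace. In dishes without nocodazole, look for abundant tubules containing both CD59 and co-released VSVG. Mixing has limited support, so score it directly.

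Caution: Retention under nocodazole does not reveal what proportion of normal traffic uses BIG1/2.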